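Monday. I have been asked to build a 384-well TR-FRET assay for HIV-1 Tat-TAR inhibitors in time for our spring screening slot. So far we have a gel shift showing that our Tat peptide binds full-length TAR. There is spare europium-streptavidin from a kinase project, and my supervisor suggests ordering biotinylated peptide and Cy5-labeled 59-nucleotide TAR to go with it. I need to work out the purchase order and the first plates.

That combination would probably be bright, but much of its signal could resist even a huge competitor excess, and I would miss inhibitors. Biotinylating TAR instead is unlikely to help. Full-length TAR also gives more bulge-independent signal than a short hairpin.

I'll order N-terminal FLAG-Tat peptide, europium anti-FLAG and 31-nucleotide 5′-Cy5 TAR. I'll also get unlabeled wild-type partners, plus bulge-deleted RNA and arginine-substituted peptide in labeled and unlabeled forms.

Plate one will test specificity, since my buffer could change things. I'll start with 50 nM of each partner, incubate for 30 minutes, add 2.5 nM antibody and read the 665/615 nm ratio 30 minutes later. Labeled mutants must move it toward the no-peptide level. Unlabeled wild type should remove over half the signal at about tenfold excess, while unlabeled mutants should do little.

After that I'll cross-titrate the partners and titrate antibody separately, because too much lowers the signal. Modest brightness is fine if Z′ between uninhibited and competitor-treated wells exceeds 0.5.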